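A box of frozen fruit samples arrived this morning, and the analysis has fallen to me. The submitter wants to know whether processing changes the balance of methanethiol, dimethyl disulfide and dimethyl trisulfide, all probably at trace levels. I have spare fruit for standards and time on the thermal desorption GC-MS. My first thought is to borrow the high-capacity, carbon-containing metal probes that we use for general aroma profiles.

These peaks arise only after molecules leave the fruit, enter a coating and survive heating. Methanethiol is reactive, so a coating that ought to hold it may still deliver none. Steel-cored probes can miss it and may boost the polysulfides, distorting exactly the balance I need. Oxidation on steel might be responsible, but that is not established.

I will instead combine the large surface of a thin-film SPME device with the capacity of one glass-jacketed PDMS stir bar. Once conditioned, they will hang at a fixed depth over 3 g of fruit and internal standard in a closed 20 mL vial. They need 150 minutes at 40 °C, unstirred, followed by splitless desorption in the same tube, finishing at 240 °C. My standards will be made in fruit.

Not every lab sees the same behavior, so my first run will compare this pair with the probes near 10 µg/kg. A large spike could disguise poor recovery. I will add just methanethiol, because a mixture would hide any disulfide or trisulfide formed from it.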